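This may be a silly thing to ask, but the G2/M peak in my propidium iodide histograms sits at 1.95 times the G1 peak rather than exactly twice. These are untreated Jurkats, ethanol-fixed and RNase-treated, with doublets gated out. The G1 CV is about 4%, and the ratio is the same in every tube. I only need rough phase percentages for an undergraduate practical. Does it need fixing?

No, it doesn't need fixing. A G2/M to G1 ratio of 1.95 is normal for propidium iodide, and values from about 1.9 to 2.05 are routine. Dye binding depends slightly on chromatin packing, and small offsets in the cytometer's electronics also move the ratio away from exactly two. With a G1 CV of 4% and the same ratio in every tube, your preparation is easily good enough for the practical.

To get the percentages:

1. Display PI area on a linear axis, keep your doublet gate and exclude debris. Collect about 10,000 to 20,000 singlets at a low flow rate, which keeps the peaks tight.
2. Centre the G1 and G2/M gates on the peaks where they actually fall. With G1 at 200 and G2/M at 390, roughly 180 to 220 and 355 to 425 are sensible starting points. The G2/M gate is wider because peak width grows with intensity.
3. Count everything between them as S phase, and give the whole class the same template so their numbers are comparable. Healthy, growing Jurkats often give around 45 to 60% G1, 25 to 40% S and 10 to 20% G2/M.

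Manual gates undercount S phase somewhat, because early and late S cells sit under the two peaks, but that is fine for rough figures. If you prefer a Watson or Dean-Jett-Fox fit, let the ratio float or set it to 1.95 so the model sits properly on the second peak.

On the day, keep cell numbers and stain volumes similar between tubes. Students often lose part of the loose pellet after ethanol fixation, which can shift both peaks together, so they may need to slide the gates a little. Save one of your current files for any group whose sample fails.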